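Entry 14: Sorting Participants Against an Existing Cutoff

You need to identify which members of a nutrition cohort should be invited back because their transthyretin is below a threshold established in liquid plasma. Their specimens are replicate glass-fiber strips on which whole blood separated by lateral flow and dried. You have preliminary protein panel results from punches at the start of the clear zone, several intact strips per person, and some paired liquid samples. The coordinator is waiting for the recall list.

Remeasure before applying the threshold. Those punches came from a 5 mm band that can deliver almost twofold more protein per area than the plasma beyond it, so people with low transthyretin could be missed.

To establish where to cut, section triplicate strips from at least two people at 5 mm intervals and see where uncorrected yield per area flattens. This check matters because the usual distances are only lightly validated. If it agrees, drop the first band and extract one continuous, full-width piece spanning 5 to 20 mm past the red cells. Obtain its volume from its area and a factor calibrated with the paired liquid samples.

If replicates show a common shift across proteins, scale each strip's responses by mean total protein across strips divided by its own total. Preserve the unscaled results, since equalizing totals between people could conceal someone whose protein is truly low.

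Issue the list only when transthyretin's coefficient of variation is under 20% and its strip-to-liquid ratios across several people support using the liquid threshold.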